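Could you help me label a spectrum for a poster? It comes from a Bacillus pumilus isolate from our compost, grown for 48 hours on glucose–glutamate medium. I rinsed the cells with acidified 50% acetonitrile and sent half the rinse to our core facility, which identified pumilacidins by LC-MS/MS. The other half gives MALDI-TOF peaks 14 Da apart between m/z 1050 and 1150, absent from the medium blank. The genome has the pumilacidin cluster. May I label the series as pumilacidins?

Ladders like this arise when related lipopeptides differ by one methylene group. Naming them becomes risky when production is assumed from species or genes, since type and laboratory strains can carry a cluster without yielding its product. Your facility, however, has identified pumilacidins in this very extract, so go ahead as planned. Match the peaks to the homologues in its report, mark sodium and potassium adducts 22 and 38 Da above the protonated ions, and label the series as pumilacidins. Give the isolate, medium, harvest time and fraction in the caption.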